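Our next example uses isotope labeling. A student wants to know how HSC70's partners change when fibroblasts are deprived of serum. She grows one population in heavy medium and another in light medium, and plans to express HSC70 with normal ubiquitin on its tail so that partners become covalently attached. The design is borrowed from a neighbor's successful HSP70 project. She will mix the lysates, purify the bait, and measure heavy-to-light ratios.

Build the fusion with K48R ubiquitin before growing any labeled cells. With the wild-type version, expect HSC70 to yield almost no partners, however well HSP70 behaved. We think lysine 48 starts a chain that condemns the trapped complex to the proteasome, and isotope ratios cannot recover material lost before lysis. That explanation is an inference, and the effect is known from a single cell line. She should therefore use K48R in both populations and their controls, and make sure a pilot recovers HOP, HIP and HSP90.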